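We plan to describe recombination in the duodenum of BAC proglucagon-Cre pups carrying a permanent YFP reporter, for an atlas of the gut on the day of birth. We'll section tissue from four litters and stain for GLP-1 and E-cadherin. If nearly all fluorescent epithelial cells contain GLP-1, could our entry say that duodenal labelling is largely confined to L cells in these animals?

Checking a label only among its expected owners can flatter it, because other lineages that share it go uncounted. In adults, this driver marks hormone-negative mesenchymal cells in villus cores, and you would need vimentin, α-smooth muscle actin and a lamina propria count alongside GLP-1.

That error requires the second population to be labelled already when you collect the tissue. These cells are undetected at birth and still sparse around day 10, so your atlas describes a stage before they appear.

Your reading would therefore be sound. Keep the planned stains, report the proportion of fluorescent cells containing GLP-1, and state the conclusion for newborn duodenum.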